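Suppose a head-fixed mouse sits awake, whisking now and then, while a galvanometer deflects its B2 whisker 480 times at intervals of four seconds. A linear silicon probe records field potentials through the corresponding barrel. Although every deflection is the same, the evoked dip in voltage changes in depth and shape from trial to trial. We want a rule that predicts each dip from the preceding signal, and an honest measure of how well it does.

Quiet and active waking differ in their field potential spectra up to about 20 Hz. Since a response depends on the state in which the stimulus finds the cortex, a useful predictor must preserve those differences.

Write the first 25 ms of the layer 4 response, less its onset voltage, as v(t) ≈ m(t) + w₁p₁(t) + w₂p₂(t). Here m is the mean and p₁ and p₂ are principal components, estimated after reserving 30% of trials. Prediction now reduces to estimating two weights.

State has a momentary part, captured by L = mean voltage(−10 to 0 ms) − mean voltage(−1000 to −200 ms). Filtering must be causal, or L will contain the answer. State also has a sustained part, captured over the previous two seconds by R(a,b) = P(a to b Hz) / P(1 to 50 Hz), where P is power.

Now take two trials with equal total power and equal power below 5 Hz. One has its remainder near 15 Hz and the other near 45 Hz. The conventional R(1,5), inherited from anesthesia, gives them identical values. No function of that ratio, however flexible, can separate them. It follows that the band must itself be fitted.

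Accordingly, try several a from 1 Hz and b from 5 to at least 40 Hz. For each pair, classify weight quintiles from L and R with a support vector machine, and substitute the quintile means into the waveform equation. Select the pair by five-fold cross-validation within this recording's training trials. Expect b somewhere around 25 to 30 Hz, with wide variation. Neighboring channels largely share the same state, so they offer little more.

On reserved trials, compute 1 − Σ(v − predicted v)² / Σ(v − m)² for both the selected band and 1–5 Hz, and report each with its band. The conventional score may be about a third lower. Confirm that the difference exceeds two resampling standard errors and that shuffling trials destroys prediction.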